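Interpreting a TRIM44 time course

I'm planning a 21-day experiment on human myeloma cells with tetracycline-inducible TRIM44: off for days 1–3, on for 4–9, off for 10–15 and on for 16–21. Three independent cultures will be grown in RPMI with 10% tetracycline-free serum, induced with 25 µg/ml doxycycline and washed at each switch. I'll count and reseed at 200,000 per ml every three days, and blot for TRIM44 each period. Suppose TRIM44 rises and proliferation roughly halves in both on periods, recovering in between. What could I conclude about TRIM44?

Your on and off periods differ in two things, TRIM44 and doxycycline, so the question is whether the drug is inert at this dose. Tet systems usually need about 0.1–1 µg/ml, and 25 µg/ml is roughly 50 µM. Doxycycline inhibits mitochondrial translation at low µg/ml concentrations, and at tens of µg/ml it commonly slows human cancer cell growth. Six days gives dividing cells ample time to dilute their existing respiratory complexes. A halving of proliferation is well within what the drug could do alone.

The repeated switching doesn't cancel this. Washing removes the drug as it turns off the transgene, mitochondrial translation resumes, and growth recovers. Three cultures would reproduce the same confounding, while the blots would show only that induction worked. Tetracycline-free serum keeps the baseline clean but does nothing about the on periods.

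Washing and crowding could also affect growth, but you wash at every switch and reseed to the same density, so neither is likely to produce a twofold change confined to the on periods.

You could conclude that doxycycline treatment induces TRIM44 and reversibly slows these cells, but not that TRIM44 slows them. The drug is the likelier explanation, and it could even conceal a growth benefit from TRIM44. Before starting, titrate doxycycline over roughly 10–1,000 ng/ml and choose the lowest dose giving adequate expression. Then run matched cells carrying the transactivator with an empty vector or irrelevant insert through the identical schedule, recording viability as well as counts. If the TRIM44 cells slow at a dose that leaves those controls unaffected, you can attribute the reversible slowing to TRIM44 overexpression.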